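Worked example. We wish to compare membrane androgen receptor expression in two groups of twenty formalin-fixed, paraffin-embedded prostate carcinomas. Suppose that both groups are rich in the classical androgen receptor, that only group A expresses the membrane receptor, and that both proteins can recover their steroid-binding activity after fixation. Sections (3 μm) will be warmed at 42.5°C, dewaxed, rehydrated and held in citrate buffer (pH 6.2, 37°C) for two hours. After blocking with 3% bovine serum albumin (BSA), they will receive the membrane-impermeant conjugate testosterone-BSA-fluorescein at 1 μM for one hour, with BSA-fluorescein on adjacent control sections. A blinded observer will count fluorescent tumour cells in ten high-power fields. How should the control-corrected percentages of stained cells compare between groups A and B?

The comparison depends on what makes the probe selective for the membrane receptor. Testosterone is a ligand for both proteins, and the selectivity comes from BSA being unable to cross an intact plasma membrane. A 3 μm section, however, is thinner than a tumour cell and most nuclei, and its lipids have been extracted during embedding and dewaxing. Cytoplasm and nuclei are therefore open to the conjugate, and the classical receptor there is abundant and, by assumption, able to bind steroid again.

Tethering to BSA might hinder testosterone from entering the classical receptor's binding pocket. To rescue the comparison, though, this would have to suppress binding almost completely. At 1 μM, the probe is roughly a thousandfold above the dissociation constant for free testosterone, and each BSA typically carries many steroids. Even a hundredfold loss of affinity would leave most accessible sites occupied. Because cells are scored simply as fluorescent or not, any clearly visible intracellular binding makes a cell positive.

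The control cannot remove this signal. BSA-fluorescein measures autofluorescence and sticking of the carrier and dye, whereas binding to either receptor depends on testosterone and survives the subtraction.

Both groups should therefore show substantial, probably similar, control-corrected percentages of stained cells. Group A may be brighter or score somewhat higher, but group B will appear falsely positive, and the counts will not measure membrane receptor expression. Sections should be preincubated and then stained in the presence of a large excess of a classical receptor antagonist, such as cyproterone acetate, after checking that it spares the membrane site. Scoring only peripheral staining, and confirming that excess free testosterone abolishes it, should then reveal the expected contrast of positive group A and near-background group B.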